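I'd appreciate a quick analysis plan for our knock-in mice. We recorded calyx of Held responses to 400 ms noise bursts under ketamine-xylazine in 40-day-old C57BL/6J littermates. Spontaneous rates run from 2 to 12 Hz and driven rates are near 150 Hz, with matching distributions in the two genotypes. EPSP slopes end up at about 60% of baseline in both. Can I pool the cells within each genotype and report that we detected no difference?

Sound-evoked depression is measured against a baseline that spontaneous firing can already have lowered. That can mask genotype effects when cells fire rapidly in silence, as in 129S2 × C57BL/6J hybrids. Your cells are all well under 20 Hz, with matched rates and plenty of depression, so go ahead and pool them. Calculate one end-of-burst to baseline ratio per cell, compare genotypes with mouse as a random effect, and report the difference with its confidence interval. If that interval includes zero, your proposed wording is right.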